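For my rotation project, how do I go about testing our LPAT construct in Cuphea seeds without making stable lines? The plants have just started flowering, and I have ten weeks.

I'd try transient Agrobacterium expression in developing seeds, with Nicotiana benthamiana leaves running alongside as insurance. I don't know of a dependable Cuphea seed protocol, so give the pilot three weeks.

Start tagging and hand-pollinating flowers now, every few days, and sow the benthamiana. Dissect some fruits to find when the embryos are filling but still soft. Cuphea fruits split and shed early, so bag them.

For the pilot, use an intron-containing GUS or fluorescent reporter at an OD600 of about 0.3 in 10 mM MES, 10 mM magnesium chloride and 150 micromolar acetosyringone. Compare injecting attached fruits at two or three ages with vacuum infiltrating excised embryos, then culturing them on sucrose medium. I'd favour the embryos, because the seed coat is a barrier and injected fruits often abort. Score expression and survival after three to five days.

Use weeks four to seven for LPAT against empty vector, with at least five plants, leaving the rest for analysis. Measure sn-2 composition of triacylglycerol or microsomal LPAT activity, since native medium-chain oil could hide a change in total fatty acids.

If expression is poor, coexpress the LPAT in leaves with a medium-chain FatB thioesterase, WRI1 and p19, comparing with and without LPAT after five days. Check your promoter first, as a seed-specific one may need swapping for 35S.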